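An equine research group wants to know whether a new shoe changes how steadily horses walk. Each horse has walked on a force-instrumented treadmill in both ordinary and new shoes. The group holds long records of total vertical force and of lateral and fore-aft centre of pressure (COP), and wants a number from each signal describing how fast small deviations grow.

The customary fit over one step or stride can capture a different part of each signal's divergence curve. To see why, embed equal numbers of unfiltered, time-normalised strides, giving each signal its own delay, and pair nearest neighbours from different cycles.

Initially their distance grows roughly as d(0)exp(λt), so mean log distance y(t) has slope λ. Because the signal is bounded, y eventually plateaus. Fitting past that bend dilutes the slope, while stopping early samples only a fragment of an uneven rise.

Nothing here ties the bend to waveform period. In healthy people it appears near 0.5–0.75 stride for vertical force, 1.5–2 strides for lateral COP and later for fore-aft COP. These are visual estimates, and horses may differ, so plot until each curve flattens.

Corresponding portions can instead be defined by height. Changing units adds a constant to y, leaving R = max(y) − y(0) unchanged. Therefore fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R.

This requires the rapid rise to supply most of R. Better reliability is unproven, so overlay the fits and vary the thresholds and curve length.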